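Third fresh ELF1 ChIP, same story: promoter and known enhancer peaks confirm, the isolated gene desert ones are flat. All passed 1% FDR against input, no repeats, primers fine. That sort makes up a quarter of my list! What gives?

Those desert peaks are most likely false calls in closed chromatin. In sparse regions, a few chance or duplicated reads can look significant, especially against shallow input. The 1% FDR reflects the caller's background model, so it doesn't guarantee that 99% will reproduce. I'd skip a fourth qPCR round.

1. ELF1 mostly binds open chromatin, so across the whole list, keep peaks whose best 250 bp overlaps DNase or ATAC regions. A public map from your cell type or a close relative in similar conditions should serve. Save the rest, since some may be real.
2. Inspect twenty dropped peaks for duplicate stacks and thin input, and compare central ETS motif enrichment between the dropped and retained sets. If it is similar, reconsider the map or the filter.
3. Deduplicate, call any replicates separately at p < 0.01, and also require IDR at 0.05. If you have one library and doubts remain, sequence your fresh ChIPs with deeper input.

Check that the filter removes your failures and keeps your confirmed sites, then redo the downstream analysis.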